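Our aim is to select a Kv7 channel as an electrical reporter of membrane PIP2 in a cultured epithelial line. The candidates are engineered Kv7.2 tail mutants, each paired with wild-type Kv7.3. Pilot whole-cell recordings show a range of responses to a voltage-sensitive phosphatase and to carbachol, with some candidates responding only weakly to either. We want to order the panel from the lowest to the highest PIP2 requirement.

The primary endpoint will be the enhancement produced by PIP5K, which increases PIP2 synthesis: F = mean pA/pF with kinase / mean pA/pF without kinase. Currents will be measured at a saturating voltage, nominally +40 mV, with channel DNA and subunit composition identical across groups. Higher F will indicate a greater apparent requirement. Candidates will share a rank whenever the bootstrap interval for their difference includes zero.

A candidate with reduced basal current will be ranked only if surface expression is normal and PIP5K brings it up to wild type. Others will be tabulated apart, because very weak binding cannot be distinguished from other channel defects.

The pilot responses will not determine the order. A weak responder may look saturated with PIP2 when it is actually short of lipid and merely slow to respond, and this would affect both treatments. Decay and recovery half-times will therefore describe reporter speed, without conversion to a binding constant.

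Such behavior is documented for very few mutants, and its mechanism is unproven. Finalists will be calibrated against diC8-PIP2 in inside-out patches.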